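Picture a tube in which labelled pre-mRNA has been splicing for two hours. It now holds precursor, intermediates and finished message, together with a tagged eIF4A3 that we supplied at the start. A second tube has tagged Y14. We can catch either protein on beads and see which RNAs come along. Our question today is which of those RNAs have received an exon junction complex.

Your instinct is to wash gently, but then eIF4A3 that is only visiting the spliceosome brings down RNA too. So take half of each sample, and bind and wash it in 1% Empigen BB. Skip the crosslinking. Surely we lose the Y14 signal, since Y14 holds RNA only indirectly? We keep it! MAGOH and Y14 latch eIF4A3 shut around the RNA, and the whole assembly withstands this detergent. The visitors wash away. Bands that persist with both baits indicate deposition, while an eIF4A3 band seen only in gentle buffer points to recruitment.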